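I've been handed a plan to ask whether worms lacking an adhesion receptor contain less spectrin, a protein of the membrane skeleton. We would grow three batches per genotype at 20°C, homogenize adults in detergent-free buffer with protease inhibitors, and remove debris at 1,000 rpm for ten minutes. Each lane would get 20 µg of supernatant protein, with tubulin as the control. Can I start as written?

Something gets thrown out before we measure, and whether the target goes with it depends on what it's attached to. If the groups differ in attachment, they lose different shares, and a change of place reads as a change of amount. Migration assays suffer from this when cells cross a membrane and then fall off, so that weaker adhesion resembles less crossing.

Our debris can include plasma membrane with spectrin bound to it. If the mutant pellets more, I'd wrongly report loss; if less, gain. I can't tell which beforehand, and neither three batches nor tubulin would expose it.

I need to revise the plan, because even 1,000 rpm fractionates a detergent-free homogenate and can halve one genotype's signal with no protein lost. I'll boil about 100 adults in 60 µl of SDS buffer and run 25 worms' worth uncleared. For matched homogenates, I'll resuspend each pellet to its supernatant's volume and load equal volumes, since equal masses would distort the proportions. Then I'll calculate pellet/(pellet + supernatant). A larger share with an undiminished total means redistribution, and only a lower total means less spectrin.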